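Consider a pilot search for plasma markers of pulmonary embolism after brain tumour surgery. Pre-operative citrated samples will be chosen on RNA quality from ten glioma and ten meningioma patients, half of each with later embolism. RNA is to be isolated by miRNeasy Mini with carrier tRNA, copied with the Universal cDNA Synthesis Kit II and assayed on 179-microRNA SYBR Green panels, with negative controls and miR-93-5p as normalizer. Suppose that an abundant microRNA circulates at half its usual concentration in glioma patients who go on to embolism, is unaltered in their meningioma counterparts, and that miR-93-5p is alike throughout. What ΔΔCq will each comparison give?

Your expected values follow from each PCR cycle roughly doubling the product. Take ΔCq as target minus miR-93-5p, and ΔΔCq as embolism minus no embolism within each tumour type. Halving the target delays it by one cycle, while an unchanged normalizer removes differences in overall recovery.

I would consider whether background or the detection limit could compress that shift. An abundant microRNA should remain well within range after halving, and carrier tRNA helps recovery. Background would have to be a sizeable fraction of the real signal to matter, which your negative controls should reveal. Imperfect efficiency also changes little: at 90%, a halving gives about 1.08 cycles.

Release from blood cells during collection could add target or miR-93-5p. That would matter for a strongly red-cell or platelet-derived microRNA, but nothing identifies your target as one, and you are selecting samples on quality and taking the normalizer as alike throughout. Including haemolysis in that quality check is sensible, but there is no particular reason to predict a different shift here.

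You should expect a ΔΔCq of about +1 in the glioma comparison, corresponding to a relative level of 0.5, and about 0 in the meningioma comparison, corresponding to a relative level of 1. With five patients per subgroup, the observed values will scatter around those figures. Keep the comparisons separate, since pooling the tumour types would dilute the shift to about +0.5.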